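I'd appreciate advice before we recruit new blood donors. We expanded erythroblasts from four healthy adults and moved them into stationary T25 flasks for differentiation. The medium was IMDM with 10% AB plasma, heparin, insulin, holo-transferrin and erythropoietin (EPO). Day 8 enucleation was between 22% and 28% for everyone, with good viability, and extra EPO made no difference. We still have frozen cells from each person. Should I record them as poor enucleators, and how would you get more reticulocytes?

That label would blame your donors for something the medium may be doing. IMDM's salts and nutrients differ from those in blood, and adding 10% plasma does not overcome its limitation. With human plasma-like medium (HPLM) as the base, you can reasonably expect half or more of the cells to enucleate by day 8, and more cells overall. Test this before recruiting anyone.

1. Thaw at least three donors and split each between IMDM and HPLM. Match density, supplements and feeding so that only the base differs. This is the step that matters most.
2. Add 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO to both. Lower serum can sustain growth but costs enucleation.
3. Drop insulin and heparin, which bring no gain with serum. If you retain 10% plasma, include 4 U/mL heparin against clotting.
4. If you need serum-free HPLM, supply cholesterol, or viable counts will fall within three days. Use 10 µg/mL low-density lipoprotein, or 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin. Yields should be similar or slightly lower.
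5. Replace the medium on days 3 and 6. You may stop EPO after day 3, but maintain serum and transferrin through day 6.
6. Harvest around day 8, when cell numbers have levelled off. Count viable cells without the extruded nuclei, which are under about 7 µm. Take CD235a-positive, DRAQ5-negative cells as enucleated, and confirm by cytospin.
7. Decide by reticulocytes per starting erythroblast: viable count × enucleated fraction ÷ cells seeded.

Until then, record your rates as day 8 values in IMDM, with the base a probable limitation. Longer IMDM protocols can reach high enucleation. The evidence for HPLM's advantage is still slim and the responsible ingredients are unknown, so rely on your paired flasks. The resulting cells' deformability, oxygen binding and survival in vivo also remain untested.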